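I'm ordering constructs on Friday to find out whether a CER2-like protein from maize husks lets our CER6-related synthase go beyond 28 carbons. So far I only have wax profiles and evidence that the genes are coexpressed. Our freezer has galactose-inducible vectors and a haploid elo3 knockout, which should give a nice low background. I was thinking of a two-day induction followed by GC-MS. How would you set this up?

I would change both vectors and host, since either could give you a false negative. Two-day galactose induction can increase amounts while masking extension, and elongase-deletion haploids can miss it even with the proteins present.

Order high-copy GPD (TDH3) constructs. Use two wild-type diploids, cultured for three days at 30°C in selective glucose medium. Compare the pair against each single gene and empty vector, looking for a longer peak unique to the pair, with standards establishing sensitivity. Should nothing appear, report that limit only for the conditions and strains you tried.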